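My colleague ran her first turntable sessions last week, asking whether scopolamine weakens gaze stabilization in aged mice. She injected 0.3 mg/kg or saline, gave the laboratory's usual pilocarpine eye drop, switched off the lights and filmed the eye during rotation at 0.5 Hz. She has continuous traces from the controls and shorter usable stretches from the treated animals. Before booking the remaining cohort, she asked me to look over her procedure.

Traces like these come from fitting the pupil's outline, and gaps appear when the pupil grows too wide. That is likely here, since scopolamine blocks the receptors through which pilocarpine constricts it. A stronger drop would meet the same blockade. She should also reduce adrenergic drive to the dilator by adding brimonidine 0.2%/timolol 0.5% to her pilocarpine. Controls and baselines need identical drops, so the first sessions should be repeated. As the benefit is known only from experience, she should confirm uninterrupted tracking in a few treated mice before continuing.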